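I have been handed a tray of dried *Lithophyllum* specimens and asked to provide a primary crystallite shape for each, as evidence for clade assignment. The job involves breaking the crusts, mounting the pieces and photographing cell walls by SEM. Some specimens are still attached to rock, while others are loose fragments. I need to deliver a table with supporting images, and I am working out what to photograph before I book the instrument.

My biggest decision is which tissue to score. Perithallus will fill most of the screen, but its primary crystallites often look like torn rhomboids or shapeless grains. I could photograph many cells there and consistently reach the wrong answer. I want the hypothallus, where the plates are most regular, however old that tissue seems.

First, I will make vertical fractures through the whole crust and map them at low magnification. On attached pieces, I will look for the cells sitting directly on the rock. If the base is absent or ruined, I will search for buried conceptacles. Prostrate cells spreading over a roof near the pore canal are secondary hypothallus, and I can use them instead.

Next, I will zoom in where two hypothallial filaments meet. Cross walls within a filament have too little primary calcification to help. My target is the outermost layer, lying parallel to the membrane, so I must ignore both the grainy lumen lining and the radial secondary rods.

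I expect thin, crowded rhomboids about 0.3–0.4 µm across, possibly several layers deep. If I see rods tracing the cell outline, I may be looking at plate edges and need a face-on patch. I will require agreement among several cells, write the tissue beside each score, and compare only matching tissues.

When I cannot find either hypothallus, I will try epithallial and meristem side walls. If all I get is irregular grains, my entry will be "undetermined."

Rhomboidal plates together with radial secondary rods will support Lithophylloideae, though they will not give me a species. I should note that published schemes use epithallial and meristem walls, and that hypothallial rhomboids are not known to be exclusive to this clade. Support for this approach is slim and experience elsewhere is mixed, so I will begin by comparing tissues in a sequenced specimen.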